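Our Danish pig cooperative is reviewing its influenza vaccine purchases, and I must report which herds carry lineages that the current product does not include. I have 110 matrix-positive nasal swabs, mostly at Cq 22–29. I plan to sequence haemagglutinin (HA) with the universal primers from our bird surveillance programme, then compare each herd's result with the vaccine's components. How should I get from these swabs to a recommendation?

Change the primers first, or most herds may have no result to compare. Avian-validated universal pairs can miss even strong swine positives, probably through mismatch. Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately. Design one closely matched pair for each, covering 180–230 bases across the cleavage site. Pool them at 0.2 µM per primer in one-step RT-PCR and sequence the products. Supporting evidence is limited, so pilot every lineage. Then compare herds with the vaccine, listing failures as unknown. A shared lineage does not itself prove protection.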